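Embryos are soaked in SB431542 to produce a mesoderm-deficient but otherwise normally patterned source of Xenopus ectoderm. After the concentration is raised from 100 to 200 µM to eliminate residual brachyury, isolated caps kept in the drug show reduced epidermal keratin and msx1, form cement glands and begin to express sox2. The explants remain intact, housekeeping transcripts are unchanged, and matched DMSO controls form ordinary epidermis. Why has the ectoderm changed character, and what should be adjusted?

The caps have most likely been neuralized because 200 µM SB431542 is also suppressing BMP signaling. The drug prefers ALK4/5/7, but selectivity cannot be assumed at that dose. Loss of msx1, a direct BMP target, together with cement glands and sox2 is the classic response to reduced BMP, and healthy explants argue against general toxicity.

Return to 100 µM or less, and tackle residual brachyury by adding fresh drug earlier, during cleavage. Cut small caps at stage 8 to 9, well clear of the marginal zone, then wash them and culture without drug. Clean caps make no mesoderm on their own, so a trace of brachyury in the whole embryo may not matter.

To confirm, compare 0, 50, 100 and 200 µM, with and without washout, at matched DMSO. At stage 10.5, blot for phospho-Smad1/5 in caps and phospho-Smad2 in whole embryos, then score keratin and sox2 at neurula stages. Choose the lowest dose that suppresses phospho-Smad2 while sparing phospho-Smad1/5. If caps neuralize with phospho-Smad1/5 intact, prolonged Smad2 inhibition may be contributing, so shorten the exposure.

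If there is no clean window, inject cerberus-short mRNA vegetally to block Nodal. Avoid full-length Cerberus and truncated type II activin receptors, since both also block BMP.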